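Dear student,

When sickly yeast living on two overlapping halves of an essential gene perk up in rich medium, you might call their defect mild. In fact, full-length protein can return overnight, probably because recombination rebuilds the gene and those cells race ahead.

Similarly, the bacterium Rhodopseudomonas palustris can grow in kanamycin while most cells apparently lack the resistance plasmid, possibly because killing is too slow to remove them. Its cargo then seems poorly expressed. In both cultures, growth seems to reward shedding what we installed.

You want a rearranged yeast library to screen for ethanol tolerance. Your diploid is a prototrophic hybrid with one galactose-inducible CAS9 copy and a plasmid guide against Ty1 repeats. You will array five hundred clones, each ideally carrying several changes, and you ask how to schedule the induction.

Your cells also stand to gain by discarding something, and days of growth will favour any that do. Here it is CAS9. Most survivors of continuous induction lack it, so extra days won't keep adding changes.

Unlike the repaired yeast, however, these survivors haven't returned to normal. Cutting itself probably removes CAS9, after altering other sites. They carry about three rearrangements or losses of heterozygosity each, much as briefly induced cells do.

So give two to four hours of galactose, then glucose. Expect over three quarters to survive, against one in a thousand after days. Remove the guide plasmid before screening, and genotype CAS9, but keep the clones that have lost it.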